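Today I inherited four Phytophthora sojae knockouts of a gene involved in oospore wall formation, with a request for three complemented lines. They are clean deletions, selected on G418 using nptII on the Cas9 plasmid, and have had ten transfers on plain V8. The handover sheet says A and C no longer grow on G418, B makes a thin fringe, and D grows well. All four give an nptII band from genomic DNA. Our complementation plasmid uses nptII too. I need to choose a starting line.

The bands don't rule anything out, since fresh nptII can confer resistance beside a fully silent copy. B is the one that could fool me. Its fringe suggests leftover expression, which could fill my plates with false positives. I'm dropping B and D.

I'll retest A and C on 50 μg/ml G418 beside wild type and D. Then I need RT-PCR showing actin but no nptII, with D as the positive control. Finally, their protoplasts must regenerate well without drug and give nothing on G418 without plasmid. Experience with this approach is slim, so I'll repeat that control on transformation day.

Whichever passes gets fresh nptII and a donor with synonymous guide-site changes, in case Cas9 lingers. I'll select at the same dose, purify single zoospores, genotype, and compare transcript with wild type during oospore formation.

If a third were correctly edited and half of those expressed, I'd need 3/(1/3 × 1/2) = 18 colonies. Those are planning guesses until my first batch supplies real fractions.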